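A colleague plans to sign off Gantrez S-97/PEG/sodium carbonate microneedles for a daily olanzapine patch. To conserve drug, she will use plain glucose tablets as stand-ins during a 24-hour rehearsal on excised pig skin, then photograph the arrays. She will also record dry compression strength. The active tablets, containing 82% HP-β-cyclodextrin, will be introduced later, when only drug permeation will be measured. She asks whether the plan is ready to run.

The stand-in tablet would give false reassurance. These needles emerge whole from under glucose, but they leave tips in pig skin after a day under olanzapine tablets with this much cyclodextrin. They also pass dry compression, so every planned check would approve an unsuitable patch.

She should move to citric-acid-crosslinked PVA/PVP, which withstands the active tablets and delivers no less olanzapine. The aqueous mix is 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid by weight, dried after casting and cured at 130 °C for three hours.

Any rehearsal meant to qualify a new pairing must include the real tablet, with glucose serving only as the control. About five arrays of each kind should sit in skin above 37 °C buffer for the full day. After removing them in the same manner, she should count broken tips and retained fragments under magnification. A pass requires a dissolved tablet and every needle complete. I recommend proceeding with PVA/PVP and the active tablets.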